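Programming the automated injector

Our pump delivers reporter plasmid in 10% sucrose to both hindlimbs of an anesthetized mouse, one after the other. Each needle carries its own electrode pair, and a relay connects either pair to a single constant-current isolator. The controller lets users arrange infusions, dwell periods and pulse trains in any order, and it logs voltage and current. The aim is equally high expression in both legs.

1. Arm the isolator before infusion, allowing double the baseline voltage, because fresh sucrose raises resistance and thereby the field.
2. Trigger each leg's pulses the moment its own infusion ends, with no dwell. Filling both legs first leaves one recovering its conductance. Expect one minute to cost around half the expression, and five to erase the field advantage.
3. Verify that each leg's I/V during pulsing is below its baseline. These timings rest on sparse evidence, and without a conductance drop you should assume no gain.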